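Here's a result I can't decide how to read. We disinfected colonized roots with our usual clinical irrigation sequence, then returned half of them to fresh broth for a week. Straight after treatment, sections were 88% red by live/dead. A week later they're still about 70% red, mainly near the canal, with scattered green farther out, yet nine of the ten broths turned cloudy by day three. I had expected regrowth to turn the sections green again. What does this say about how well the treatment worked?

The treatment didn't disinfect the roots, and the red may overstate killing. Nine cloudy broths indicate survivors, most likely those green cells deeper in the tubules.

If your sequence includes NaOCl, especially with EDTA, eroded dentin near the canal may itself stain red, regardless of regrowth. Dead cells and their DNA can also stay trapped and stain red for weeks, while a few survivors can cloud broth, where nutrients are plentiful. So 88% red isn't a kill rate, and the drop to 70% doesn't measure regrowth. To check, irrigate, stain and image uninfected roots identically. A similar red band means your percentages are confounded.

Plate the broths to confirm it's your organism, and check that sterile control roots stay clear. If both hold, report regrowth in nine of ten roots. Next time, neutralize the irrigant and count colonies from dentin shavings at two depths, immediately and at day seven, alongside untreated roots to get a log reduction.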